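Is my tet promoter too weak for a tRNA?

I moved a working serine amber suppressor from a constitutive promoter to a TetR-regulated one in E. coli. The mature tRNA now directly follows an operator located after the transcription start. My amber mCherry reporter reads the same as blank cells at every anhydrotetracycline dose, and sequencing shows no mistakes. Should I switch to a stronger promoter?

Blaming promoter strength overlooks the operator RNA now attached to your tRNA. Such a 5′ extension can destroy activity, and you cannot count on RNase P to trim it.

Leave the operator in place and insert a hammerhead ribozyme after it, with its 5′ arm complementary to the tRNA's opening bases. It must cleave immediately before the tRNA's first nucleotide, with nothing in between. Rescue is not established for every promoter and tRNA, so compare active, catalytically dead and absent ribozymes, each with and without inducer. Using a natural leader instead remains untested.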